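Supposedly passive materials can keep what ought to rinse away. Today's reading concerned membranes that catch RNA crosslinked to protein while letting free RNA through. Some products keep free RNA as well, and nobody knows why. A sample that was never crosslinked exposes the excess. The general point is that measuring a support means measuring everything it has kept.

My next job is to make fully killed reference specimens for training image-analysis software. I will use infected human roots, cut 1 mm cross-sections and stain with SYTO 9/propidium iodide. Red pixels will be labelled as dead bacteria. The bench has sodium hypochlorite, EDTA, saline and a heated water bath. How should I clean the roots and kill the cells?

These images will also include the support, along with any reagent lingering in it. Dentin is my membrane and dye my free RNA, although the mechanisms may differ. Stained matrix would teach the software to find dead bacteria in empty tissue.

Limited evidence indicates that hypochlorite, particularly with EDTA, can make bacteria-free dentin fluoresce red, fading away from the canal, probably through dye retention. I will therefore use it for neither cleaning nor killing. I will instrument with saline, briefly apply sonically activated 17% EDTA, and rinse with ultrapure water. Then I will try heat killing, confirmed by culture. Uninfected roots, heated and imaged identically, must show almost no red before I label any training pixels.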